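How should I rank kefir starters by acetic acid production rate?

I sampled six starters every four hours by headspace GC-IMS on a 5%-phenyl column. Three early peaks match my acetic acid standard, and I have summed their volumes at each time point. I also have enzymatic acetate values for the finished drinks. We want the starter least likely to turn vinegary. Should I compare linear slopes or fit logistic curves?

Best answer: Verify those peaks before fitting, or you may rank aroma production instead. Acetic acid can go undetected even around 700 mg/L, while ethyl acetate and diacetyl together imitate its three peaks. Labs differ on this overlap, so run all three standards separately. Then measure a similar, low-yeast milk ferment with at least as much assayed acid. If the peaks are missing, tentatively relabel those matching your aroma standards and get your rates by assaying each time point enzymatically. If diacetyl overlaps the acid, try a drift tube near 120 °C, hardware permitting, or a polar column.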